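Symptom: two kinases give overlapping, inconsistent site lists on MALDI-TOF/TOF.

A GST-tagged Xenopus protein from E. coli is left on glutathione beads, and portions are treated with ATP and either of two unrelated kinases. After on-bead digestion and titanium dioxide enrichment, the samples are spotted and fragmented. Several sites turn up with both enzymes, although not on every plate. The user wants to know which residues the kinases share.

Likely cause: the substrate preparation may yield these sites by itself. Such background is intermittent, so neither good spectra nor one clean control excludes it.

Remedy: take at least three portions of the same beads with ATP alone, and three per kinase, through identical digestion, enrichment and spotting. Spike in β-casein before digestion and compare normalised peak areas in every spectrum. Call a site shared only if each kinase raises it reproducibly above the controls, beyond replicate scatter. Not every laboratory sees this background, so let your controls establish whether you have it.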